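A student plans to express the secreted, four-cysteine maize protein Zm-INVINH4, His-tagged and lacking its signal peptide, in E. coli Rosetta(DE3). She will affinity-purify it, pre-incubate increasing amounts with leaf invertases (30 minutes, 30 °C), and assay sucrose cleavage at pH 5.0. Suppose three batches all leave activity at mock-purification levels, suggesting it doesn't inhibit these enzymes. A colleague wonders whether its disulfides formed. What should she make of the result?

Your colleague's question turns on what those four cysteines do. In this inhibitor family they form two conserved disulfides, one securing the N-terminal hairpin and one bracing the four-helix bundle. Maize makes these bonds in the endoplasmic reticulum. Rosetta supplies rare tRNAs but retains a reducing cytoplasm, with active thioredoxins and several millimolar glutathione, so the protein will probably be largely reduced at harvest. It can still be soluble and bind nickel, and all three batches would share the defect.

Could air repair it afterwards? Some oxidation may occur during purification near pH 8 without reductant, but that typically takes hours to days and competes with aggregation and mispairing. With a cysteine pKa near 8.5, the reactive thiolate fraction falls from roughly 25% at pH 8 to 0.03% at pH 5. A 30-minute pre-incubation near the assay pH would therefore rescue almost nothing.

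Could adding more compensate? As a rough example, 1 µg of an 18 kDa protein in 100 µL is about 500 nM, against perhaps a few nanomolar invertase. If 10% were native and bound with nanomolar affinity, she would see inhibition. At 0.1% native, the active inhibitor would run out before titrating much enzyme. The folding failure must therefore be severe to hide a potent inhibitor, but that is plausible in this host, and the mock purification cannot reveal it.

She should treat the result as inconclusive: these preparations do not inhibit, but native Zm-INVINH4 still might. I would remake it in SHuffle or Rosetta-gami, or secrete it from yeast, then confirm a helical monomer with two disulfides using gel filtration, circular dichroism and thiol labelling. She should also run a known inhibitor, prepared the same way, against the same leaf extract. If that works and properly folded Zm-INVINH4 does not, she can conclude that it fails to inhibit these invertases under her conditions.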